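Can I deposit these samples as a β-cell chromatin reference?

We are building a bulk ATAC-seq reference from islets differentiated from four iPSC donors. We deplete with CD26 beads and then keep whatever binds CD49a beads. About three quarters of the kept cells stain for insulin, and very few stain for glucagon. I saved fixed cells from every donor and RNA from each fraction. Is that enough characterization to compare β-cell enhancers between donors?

Run one more stain first, pairing insulin with somatostatin. People expect δ cells to wash through those columns, but they can stay with the β cells, sometimes accounting for half or so of the insulin-negative remainder. Your glucagon antibody cannot identify them, so their open chromatin would enter the reference as β-cell peaks. Not every lab finds this, and only your own cells can settle it.

Spread the cells thinly, add DAPI, and tally several hundred per donor as insulin-only, somatostatin-only, double-positive or unstained. Divide by total nuclei. Insulin-only is your estimated purity, somatostatin-only is δ carryover, and double-positive means polyhormonal. For a fraction p of n cells, the 95% counting margin is about 1.96 × √(p(1−p)/n).

Then measure INS, GCG and SST in your saved RNA. If SST is highest in the CD49a+ fraction, that supports δ cells having been captured.

Where carryover is sizable, deposit the samples as "β-enriched with δ cells" and list each donor's percentage. Otherwise, users could mistake a difference in cell mixture for a difference in enhancer activity.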